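A geneticist would naturally assume that unequal RNA output from the two X chromosomes shows how many cells use each copy. Yet some samples are lopsided on other chromosomes too, possibly through pooling or contamination. Their general imbalance gets counted as a preference for one X.

In brain imaging, the ALPS index estimates left–right water movement alongside blood vessels. Nerve fibres crossing in that direction raise it as well, so a region with more crossings seems to have more movement along its vessels.

Each measure has an unintended contributor, whose share is credited to the intended one.

**Exercise**

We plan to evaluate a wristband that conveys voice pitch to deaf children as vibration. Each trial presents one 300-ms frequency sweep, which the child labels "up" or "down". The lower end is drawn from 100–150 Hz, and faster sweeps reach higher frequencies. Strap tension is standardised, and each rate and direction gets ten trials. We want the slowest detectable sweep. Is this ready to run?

**Solution**

Overall frequency varies alongside the change that we want judged, giving the answers a possible second contributor. It corresponds to the general imbalance or the crossing fibres, while the tally of "up" responses corresponds to the inflated index.

In hearing, people tend to call high sounds "up" despite a roved base, and even steep falls can get that label. If touch behaves likewise, the wristband will seem worse at conveying falls than it is. For skin this is only a suspicion, so run a pilot and plot each direction's accuracy against base frequency and rate. Opposite slopes against base, or worsening scores for steeper falls, would point to answering by height.

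Here we can match the stimuli instead of discarding samples or regions. If either sign appears, present a reference followed by a copy and a reversal in random order, all spanning one range, and ask which differs. This should flatten the slopes against base. Allow generous lapses and use a low criterion, d′ = 0.77. Implanted children need about 2.5 octaves/s by ear, but bracket the rates afresh for the wrist.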